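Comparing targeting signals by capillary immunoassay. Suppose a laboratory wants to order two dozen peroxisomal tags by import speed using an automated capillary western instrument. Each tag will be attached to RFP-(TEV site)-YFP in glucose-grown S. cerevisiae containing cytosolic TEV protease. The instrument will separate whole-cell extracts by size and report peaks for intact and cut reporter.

Before loading the panel, establish that those peaks reflect import. Like a conventional western, the instrument pools every compartment, and on a conventional western, tags that imaging easily distinguishes can seem equally cleaved. This is a qualitative observation confined to one reporter.

Grow a known fast and a known slow tag with no, intermediate and high protease. Quench half of each culture rapidly and calculate intact peak area over total reporter area. Image the other half confocally and divide peroxisomal by cytosolic RFP brightness. Cleavage before import leaves RFP outside, so faster tags give higher ratios. Verify the order without protease, using tagged VioE with cytosolic VioA and VioB, where better import yields less pigment.

Why should unequal import give similar cleavage? The answer is not known. The protease might enter the peroxisome bound to its substrate and cut it there, but that idea is untested. Inspection by eye might also overlook a difference that peak areas would reveal.

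Use the instrument for ranking if its intact fraction follows the controls' RFP ratios. If it does not, rank the panel by microscopy.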